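Dear student,

An enzyme engineer naturally assumes that if a redesigned enzyme still makes the old product, the redesign has failed. Yet a polyketide synthase altered to use malonyl-CoA can do just that because its propionate-fed bacterial host offers mostly a rival building block. Poor supply gets read as poor ability. Now consider your proposal.

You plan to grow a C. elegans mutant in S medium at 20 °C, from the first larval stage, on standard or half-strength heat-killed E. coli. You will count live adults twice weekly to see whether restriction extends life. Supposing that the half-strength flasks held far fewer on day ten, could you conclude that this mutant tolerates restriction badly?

You too would be judging ability without checking supply, and any scarce ingredient can cap performance. Your larvae correspond to the enzyme, and nutrients probably destroyed by heating to its building block. The missing adults might never have matured, so you could blame the mutation for deaths that never occurred.

Merely halving heat-killed food can send larvae into the arrested dauer stage, whereas live food can allow a 30- to 40-fold dilution. That threshold is poorly mapped. Rear everyone on a proven ration, then wash and divide them as young adults. Restrict earlier only if a week's pilot on your batch shows nearly all larvae maturing at half strength.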